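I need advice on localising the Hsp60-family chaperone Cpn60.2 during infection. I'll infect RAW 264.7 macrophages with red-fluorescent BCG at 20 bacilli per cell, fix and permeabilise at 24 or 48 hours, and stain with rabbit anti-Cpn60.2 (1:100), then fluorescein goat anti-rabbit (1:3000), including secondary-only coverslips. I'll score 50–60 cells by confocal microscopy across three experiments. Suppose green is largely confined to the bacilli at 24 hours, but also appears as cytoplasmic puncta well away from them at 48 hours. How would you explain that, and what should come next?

Indirect immunofluorescence works best on antigens that have no close relative in the surrounding cell, because it assumes that antibody binding identifies one protein. Cpn60.2 does have a relative in macrophages, mitochondrial Hsp60, and cross-reaction would give cytoplasmic puncta that secondary-only coverslips could not expose.

The time course weighs against this, however. Host Hsp60 is abundant and constitutive, so an antibody recognising it should already outline mitochondria at 24 hours. To explain the result, Hsp60 would have to rise from nearly undetectable to conspicuous within a day. Infection may induce it modestly, but a change that large is unlikely, provided imaging settings are the same. Binding of rabbit IgG to macrophage Fc receptors should likewise be apparent at both times.

A second question is whether the puncta are bacteria or their remains. Intact bacilli should be red, and confocal stacks would reveal any just outside the focal plane. Material shed or released by damaged bacilli could still travel in vesicles, so distance from the bacteria does not by itself establish active secretion or free cytosolic protein.

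The likeliest explanation is that Cpn60.2 is released from BCG and moves beyond the bacterial phagosome, reaching detectable levels by 48 hours. The next step is to identify its destination by co-staining for mitochondria, endolysosomes and endoplasmic reticulum, with uninfected cells and non-immune rabbit IgG alongside to confirm specificity. Selective plasma membrane permeabilisation, or immunoblotting of bacteria-free fractions with a bacterial cytoplasmic marker for lysis, would then test whether it reaches the cytosol and how it is released.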